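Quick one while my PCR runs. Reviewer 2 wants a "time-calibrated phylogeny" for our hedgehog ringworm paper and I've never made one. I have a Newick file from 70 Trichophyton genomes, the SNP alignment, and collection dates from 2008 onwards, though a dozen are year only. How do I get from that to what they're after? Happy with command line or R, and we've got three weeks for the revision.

I'd use LSD2, which should give you a dated tree in an afternoon. First, though, check for a clock signal with TreeTime, because fungi sampled over this span may not have one.

- Make a CSV with name and date columns, matching the tip labels exactly. Enter year-only dates as 2015-XX-XX so they are treated as ranges.
- Run `treetime clock --tree tree.nwk --aln snps.fasta --dates dates.csv --sequence-length L --outdir clock`, where L is the number of callable genome positions. Look for an upward root-to-tip trend and investigate outliers.
- If that looks reasonable, copy the dates into a space-separated file with the sample count as its first line, writing year-only dates as b(2015,2016). Run `lsd2 -i tree.nwk -d dates.txt -s L -r a -f 100`. This estimates the root and dates together, whereas TreeTime's default regression rooting ignores shared ancestry and can misplace the root. If you have a reliable outgroup, you can instead root on that and date in TreeTime with `--keep-root --covariation --confidence`.
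- Repeat with dates shuffled among tips 20 times. Your real rate interval should sit clear of the shuffled ones.
- Plot the dated Nexus tree in FigTree or ggtree, and report the rate and key node dates with intervals.

The usual trap is branch length units. A tree built from SNPs alone has lengths per variable site, so rescale it to the whole genome or, better, rebuild it in IQ-TREE with constant site counts supplied through -fconst. If your set spans several species or deeply separated lineages, date the main hedgehog lineage alone, and check for recombination first.

BEAST is the better choice if the dates are central to your conclusions. Start with HKY, a strict clock, a constant-size coalescent and a constant site correction. Run two chains of about 100 million steps and check in Tracer that they agree, with effective sample sizes above 200. Allow a week.

If there is no temporal signal, show the reviewer those tests and offer your existing tree annotated with collection years. You could add dates based on a published rate from a related fungus, clearly labelled as conditional on that rate.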